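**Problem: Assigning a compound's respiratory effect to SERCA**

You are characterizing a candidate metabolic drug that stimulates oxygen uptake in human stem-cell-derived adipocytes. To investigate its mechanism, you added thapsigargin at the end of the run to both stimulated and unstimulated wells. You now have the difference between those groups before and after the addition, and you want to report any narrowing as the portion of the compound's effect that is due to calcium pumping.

**Remedy.** Measure stimulated respiration from a baseline taken before either compound, and repeat the run in this order:

1. Record the untreated cells (B).
2. Inject thapsigargin or vehicle and follow the rate for about an hour (D).
3. Inject your candidate and read through its peak (P).
4. Add oligomycin to assess ATP linkage, followed by antimycin A.

With group means, the sensitive fraction equals 1 − (P − B)thapsigargin / (P − B)vehicle.

**Reason.** The gap between your original groups can close from below. Thapsigargin may speed up the unstimulated cells while the stimulated cells carry on unchanged. Subtracting one from the other then suggests inhibition, even though the inhibitor came last.

**Reading the repeat.** If P − D contracts while P − B holds, you have not demonstrated dependence. If P − B also declines, rule out toxicity and confirm with SERCA2 knockdown. If the peak is unchanged, use FCCP in separate wells to look for a ceiling, and consider compensation or binding of thapsigargin to albumin.

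**Caution.** This behavior is known from limited work in mouse brown adipocytes. Inspect D − B to learn whether your human cells share it.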